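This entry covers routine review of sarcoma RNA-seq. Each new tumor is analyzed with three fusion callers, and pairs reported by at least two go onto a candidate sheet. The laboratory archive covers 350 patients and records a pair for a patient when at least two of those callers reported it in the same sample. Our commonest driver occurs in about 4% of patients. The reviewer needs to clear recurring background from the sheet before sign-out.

Archive frequencies mislead when a report from any single caller counts, because one noisy program can make a true driver appear widespread. This archive already requires agreement within a sample, as does the candidate sheet. Use the ordinary frequency filter.

1. Match each candidate to the archive using the same gene names, in either order, so that naming differences do not hide earlier occurrences.
2. Divide the number of patients with the pair by 350. Count each patient once, since repeat biopsies would inflate the figure.
3. Remove pairs above 10%. That cutoff comfortably exceeds the prevalence of our commonest driver.
4. Keep known pathogenic pairs whatever their frequency, because they already have support from two callers and warrant review.
5. Send the remainder through the usual read-through and read-support checks, since a rare call can still be false.
6. Confirm that the run's positive control retains its expected fusions, which guards against processing failures, and proceed to sign-out.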